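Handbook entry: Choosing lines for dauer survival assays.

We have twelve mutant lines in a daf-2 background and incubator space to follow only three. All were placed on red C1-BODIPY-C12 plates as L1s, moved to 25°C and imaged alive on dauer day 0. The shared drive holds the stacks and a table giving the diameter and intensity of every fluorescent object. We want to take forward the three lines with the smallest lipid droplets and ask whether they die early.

The shortlist depends above all on keeping the bright objects. In late non-dauer larvae these are gut granules, and it is tempting to filter them out. In day 0 daf-2 dauers they are predominantly lipid droplets, so that filter would rank the lines on leftover signal.

1. Check the timing records. Dye must be supplied during development because dauers do not feed. Day 0 falls about 48 hours after the shift. Droplet size peaks near 32 hours, so unequal sampling times can imitate a genetic effect.
2. Restore any objects rejected for high intensity, since brightness does not identify a gut granule here.
3. Image daf-2; glo-4 beside daf-2 on day 0, using identical dye and settings. This is the key test, because glo-4 animals lack gut granules. A persisting pattern means granules contribute little. If the bright objects disappear, they were probably granules, and you should rank the lines by fixed staining.
4. Stain fixed siblings with BODIPY or Oil Red O. Recovering the same pattern and size differences gives positive evidence for droplets.
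5. Look for CGI-58::GFP at the surface of the red objects, as expected of a droplet-associated protein. Avoid relying on ATGL-1::GFP, which leaves droplets when CGI-58 is absent.
6. Ultracentrifuge a lysate and inspect the floating, triglyceride-rich fraction, where labelled droplets should collect.
7. Once the assignment holds, calculate median droplet diameter per animal, average these values within each line, and select the lowest three.
8. Record the measurement as "C1-BODIPY-C12-labelled lipid droplets", with the stage and feeding method. The supporting evidence is limited and the mutant test is qualitative, so say that most objects are droplets without assigning a percentage. Repeat the validation if you image older dauers during the survival assay.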